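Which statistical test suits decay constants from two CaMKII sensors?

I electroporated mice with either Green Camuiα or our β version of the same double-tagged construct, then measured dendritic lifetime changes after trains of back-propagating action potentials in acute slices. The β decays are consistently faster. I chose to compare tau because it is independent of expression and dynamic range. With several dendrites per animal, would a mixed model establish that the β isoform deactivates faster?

A mixed model can establish that the sensors differ. Attributing that to the isoforms requires knowing that both assemble. Tau depends on phosphorylation between adjacent subunits, and losing that phosphorylation shortens α decay roughly tenfold. Double tagging spares α holoenzymes but seems to compromise β.

Check by gel filtration with fluorescence detection. Transfect HEK293 cells separately with each sensor and a singly tagged reference of each isoform. Two days later, sonicate in buffered saline, ultracentrifuge, and inject the supernatant onto Superose 6, exciting at 475 nm and collecting at 507 nm. Integrate the peak near the reference and any later ones. Late material that is full length on a denaturing gel indicates incomplete assembly.

Also record from β T287A, which lacks the autophosphorylation site. If it is no faster, your sensor may already lack sustained activity.

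Fix abnormal assembly with different tag positions or untagged subunits, then repeat sizing and imaging. Reimaging matters because the neuronal effect is only inferred from lysate. Until then, list assembly as a possible explanation.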